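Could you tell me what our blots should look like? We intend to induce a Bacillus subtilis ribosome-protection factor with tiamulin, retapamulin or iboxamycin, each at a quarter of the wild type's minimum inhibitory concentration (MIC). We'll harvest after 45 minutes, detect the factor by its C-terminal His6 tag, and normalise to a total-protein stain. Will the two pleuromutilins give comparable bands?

Many people would worry that translation inhibitors shift the housekeeping protein used as a loading control, but your total-protein stain avoids relying on one. I'm more concerned that the doses come from the native system while the measurements come from a labelled one.

A label can get in the way of one interaction and leave a similar one alone. For example, a dye on the peptide stem of the cell-wall precursor lipid II allows one antibiotic to cluster it, but abolishes clustering by another, probably by obstruction.

Your label is on the end that contacts the ribosome, which may explain why it weakens protection. For unknown reasons, it leaves the tiamulin MIC unchanged, yet lowers retapamulin's roughly eightfold and iboxamycin's two- to fourfold. Your retapamulin culture will therefore probably stall and give a faint band, which you could misread as poor induction.

Run the untagged parent, tagged strain and knockout together on all three drugs, using twofold dilutions from the knockout's MIC to twice the parent's. Keep the reporter if it remains well above the knockout on each, even where it falls short of the parent. Then build a dose series below each tagged MIC, and use growth curves and blots to find where the cells induce while still growing.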